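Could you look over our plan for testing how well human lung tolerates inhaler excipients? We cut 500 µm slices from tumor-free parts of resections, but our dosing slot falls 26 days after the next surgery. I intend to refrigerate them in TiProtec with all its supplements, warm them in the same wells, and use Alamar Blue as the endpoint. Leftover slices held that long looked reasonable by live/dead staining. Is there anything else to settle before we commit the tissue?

Yes. Make up your TiProtec without its iron chelators, deferoxamine and LK 614. They make little difference to lung slice metabolism over two weeks, but with your warming procedure you can expect them to roughly halve it by three weeks and cut it about fivefold by four. Your untreated controls could have little signal left for an excipient to reduce. Staining would not warn you, since membranes survive about equally well in both recipes.

The evidence is limited and the mechanism unproven, so confirm the choice on spare tissue first.

1. Let fresh slices recover overnight in culture medium, then record an Alamar Blue baseline for every donor.
2. Take 4 mm punches and randomly divide those from each slice between chelator-free TiProtec and TiProtec with freshly added 100 µM deferoxamine and 20 µM LK 614.
3. Hold them at 4 °C in 500 µL of solution with 1% penicillin/streptomycin, without changing it. Wait the entire 26 days, because a short pilot would make the recipes look equivalent.
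4. Move them to 37 °C for three hours, still in that solution.
5. Incubate three punches per donor and condition with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12. Include tissue-free blanks and use the same settings as at baseline.
6. Calculate the percentage retained as 100 × (stored signal − blank) / (baseline signal − blank). Compare the recipes within each donor, and choose on that result.

Even without chelators, budget for losing about half the fresh activity, and compare dosed punches with controls stored equally long. If you can get a slot within 14 days of surgery, take it. Should you want to keep the chelators, add a pilot group that is switched to chelator-free solution before warming, but treat that as an untested idea.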